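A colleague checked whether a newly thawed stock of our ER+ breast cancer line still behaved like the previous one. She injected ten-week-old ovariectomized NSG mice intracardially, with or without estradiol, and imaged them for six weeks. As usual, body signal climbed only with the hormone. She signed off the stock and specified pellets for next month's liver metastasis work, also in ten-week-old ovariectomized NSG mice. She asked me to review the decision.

Most people would carry the result straight into the next protocol, and here that is correct. It would mislead if the next hosts were more than a year old, because aging can let ER+ cells grow in both body and brain without supplementation or ovaries. Such a cohort needs planning for heavy systemic disease. Her check and her experiment both use ten-week-old mice, so she measured estrogen dependence in the relevant host. I recommend proceeding with pellets, standard humane endpoints and routine ex vivo confirmation of liver involvement.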